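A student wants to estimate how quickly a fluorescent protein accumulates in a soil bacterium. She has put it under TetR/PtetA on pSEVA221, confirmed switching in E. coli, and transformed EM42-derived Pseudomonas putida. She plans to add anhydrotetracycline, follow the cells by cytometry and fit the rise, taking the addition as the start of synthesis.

Steady fluorescence above background is proportional to synthesis rate divided by loss rate. With loss unchanged, a rise requires inducer to increase synthesis. In this host, even this low-copy cassette may already be almost fully active, so expect roughly 1-fold induction and no rise to fit.

Check the exact plasmid in both species, with and without full inducer, over two hours. Subtract the empty-vector median from each median, then divide induced by uninduced. Bright cells giving about one need a replaced or retuned regulator. Testing matters because the evidence is narrow, and some cassettes sharing this name do switch in P. putida.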